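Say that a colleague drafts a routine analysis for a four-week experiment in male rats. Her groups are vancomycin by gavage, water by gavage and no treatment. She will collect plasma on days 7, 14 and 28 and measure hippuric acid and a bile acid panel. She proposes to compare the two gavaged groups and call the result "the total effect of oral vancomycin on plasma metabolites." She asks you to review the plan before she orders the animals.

A hasty review would get this wrong by seeing vancomycin, rats and bile acids and demanding fecal tests to validate the control group. That requirement belongs to designs in which antibiotic-injected animals stand in for effects outside the gut. Repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid in the plasma of male rats, so subtracting such a group could discard some microbial signal.

Her comparison group receives only water, by the same route as the drug, and she claims only a total effect. Everything the oral drug does, by whatever mechanism, properly counts toward that quantity. She can proceed in the ordinary way.

1. Allocate the rats at random, and give both gavaged groups the same volume on the same schedule. The effects of handling will then be shared.
2. Draw blood on the three planned days under consistent conditions. One workable arrangement is to sample a day after the latest dose, following a 16–20 hour fast.
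3. For every metabolite, compute log10(value / median of the untreated group in this study on that day). This puts the sampling days on a common scale.
4. Fit a mixed model with fixed effects for treatment and day and a random effect for animal, since each rat supplies three samples.
5. Estimate vancomycin gavage minus water gavage. If the contrast is d, the fold change is 10^d. Convert the confidence limits in the same way.
6. Present hippuric acid and the full bile acid panel. Cholic acid and taurocholic acid vary greatly even among control rats, so the summary should draw on the panel as a whole.

The design answers the question she is asking, and her description of the result is accurate. Approve the plan as written and tell her to order the animals.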